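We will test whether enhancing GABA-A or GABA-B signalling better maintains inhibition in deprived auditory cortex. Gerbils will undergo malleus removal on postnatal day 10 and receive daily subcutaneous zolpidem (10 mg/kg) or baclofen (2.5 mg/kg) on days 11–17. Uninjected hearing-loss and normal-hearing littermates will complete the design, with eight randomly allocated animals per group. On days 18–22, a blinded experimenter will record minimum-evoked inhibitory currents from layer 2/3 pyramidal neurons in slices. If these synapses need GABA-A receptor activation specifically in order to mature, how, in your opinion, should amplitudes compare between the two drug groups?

Let's put the two drugs side by side. Zolpidem strengthens the GABA-A response to released GABA. Baclofen activates GABA-B receptors and, presynaptically, tends to reduce GABA release. Under our hypothesis, only zolpidem supplies the missing signal.

Could seven days of handling and injections change the synapses by themselves? Perhaps somewhat, and without a vehicle group we can't separate that from drug action when comparing against uninjected animals. But both drug groups get the same seven injections. Handling would have to affect them very differently, or restore inhibition so fully that no room remained for a drug effect. Neither is likely from a minute or so each day.

Next, does zolpidem have enough to work with? It needs endogenous GABA and prefers alpha-1 receptors, which are still increasing at this age. However, malleus removal attenuates sound while sparing the cochlea and spontaneous activity, so GABA release continues. And 10 mg/kg is a substantial dose, likely to engage alpha-2 and alpha-3 receptors too.

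Then we compare the clocks. Taking rough rodent half-lives of an hour or so for zolpidem and a few hours for baclofen, each dose acts for only part of the day. That could limit the rescue, but we still get seven strong pulses during rapid maturation. Recording a day or more after the last dose allows several to many half-lives of clearance, followed by washing in the slice bath, so residual drug is unlikely to set the amplitudes.

We should therefore expect larger minimum-evoked inhibitory currents after zolpidem than after baclofen. Zolpidem amplitudes should approach the normal-hearing values, while baclofen amplitudes should stay near the reduced values of untreated hearing-loss littermates.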